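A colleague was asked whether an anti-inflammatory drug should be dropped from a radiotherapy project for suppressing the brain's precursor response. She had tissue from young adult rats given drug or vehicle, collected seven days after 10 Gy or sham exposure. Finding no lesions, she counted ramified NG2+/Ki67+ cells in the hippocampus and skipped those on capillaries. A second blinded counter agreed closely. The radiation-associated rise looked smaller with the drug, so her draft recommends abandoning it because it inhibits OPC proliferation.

The recommendation should wait until the counted cells have been identified. A week after 10 Gy, dividing microglia are about eightfold more abundant in young adult rats. They can label for NG2 and stay ramified without any lesion, so they could pass all her criteria. A drug that merely reduced microglial division could thus appear to inhibit OPCs. The second counter used the same criteria and would share the error.

The decisive step is to label Ki67, NG2 and Iba1 together in all four age-matched groups. CD68 would leave many microglia undetected. She should examine each Ki67+ nucleus through confocal planes about 0.5 µm apart, checking that the label wraps that nucleus and does not belong to a passing process. All Iba1+ cells count as microglia or macrophages, whatever their NG2 status. Only nonvascular NG2+/Iba1− cells count as presumptive OPCs. Further sections labeled for NG2, Iba1 and PDGFRα should confirm that virtually all such cells express PDGFRα.

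Next, she should tabulate both dividing populations per cubic millimeter in each hippocampal subfield, noting age and survival time. For every group she needs c, the number of NG2+/Ki67+/Iba1+ cells divided by all NG2+/Ki67+ cells. The drug and vehicle arms are then corrected separately, each against its own shams:

Corrected fold change = pooled fold change × (1 − c_irradiated)/(1 − c_sham).

How often dividing microglia label for NG2 is poorly known, and the drug might alter it, so one value cannot serve for all groups.

If the gap persists among Iba1− cells, her concern about OPC proliferation is supported, although effects on oligodendrocyte production remain untested. If it lies in the Iba1+ cells, her reason for dropping the drug falls away. Without restaining, she can report only a difference in proliferating NG2+ cells, which may include OPCs and microglia.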